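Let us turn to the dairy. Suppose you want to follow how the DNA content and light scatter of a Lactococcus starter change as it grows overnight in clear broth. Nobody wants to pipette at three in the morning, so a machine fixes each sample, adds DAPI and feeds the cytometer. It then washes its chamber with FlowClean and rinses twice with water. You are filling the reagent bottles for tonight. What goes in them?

The bottle to think hardest about is the cleaner. Give it 2 mL FlowClean and 198 mL ultrapure water, which makes 1%. You might assume stronger is better, yet undiluted cleaner hardly beats water at removing cells. Worse, undiluted or at 10%, it can alter your DAPI patterns, probably through lingering droplets, and you would blame growth. Even at 1%, expect around 1–4% of one sample in the next, so forget about 0.1%. Few species have been checked, so compare your starter's patterns against tubes you stain by hand.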